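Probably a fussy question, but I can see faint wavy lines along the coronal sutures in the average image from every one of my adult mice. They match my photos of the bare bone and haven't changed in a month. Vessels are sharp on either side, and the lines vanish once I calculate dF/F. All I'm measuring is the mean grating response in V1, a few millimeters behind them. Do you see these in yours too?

I don't have mice of my own, but those lines are a normal sight through adult mouse skull. They're the sutures themselves, where the interlocking bone edges and the fibrous tissue between them scatter light differently from the surrounding bone.

Yours match the bare skull, haven't changed and have sharp vessels beside them, so nothing suggests a problem with the window. They vanish in dF/F because a fixed brightness pattern divides out, and they're too far from V1 to affect your grating response anyway. You can carry on without any extra correction, and even use them as landmarks for aligning sessions.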